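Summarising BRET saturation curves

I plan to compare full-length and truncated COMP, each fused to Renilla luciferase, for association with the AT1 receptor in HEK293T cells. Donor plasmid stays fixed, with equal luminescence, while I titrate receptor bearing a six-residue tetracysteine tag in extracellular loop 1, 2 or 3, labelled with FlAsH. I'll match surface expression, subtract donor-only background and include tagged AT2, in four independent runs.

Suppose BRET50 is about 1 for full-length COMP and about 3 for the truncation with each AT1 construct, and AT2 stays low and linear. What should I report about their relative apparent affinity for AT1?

BRET50 is the acceptor-to-donor ratio giving half-maximal transfer, so at matched donor expression a lower value means that less receptor is needed to engage the available COMP. Truncation could change the distance or orientation between luciferase and fluorophore, but that chiefly changes the plateau, BRETmax. Obtaining the same midpoint shift with three tag positions further argues against a geometric explanation.

One concern is that FlAsH requires reduced cysteines, whereas extracellular tetracysteine tags tend to oxidise, and the reduction used to label them can disturb AT1 disulfides. Failed labelling, however, would not give saturating curves above donor-only background. Partial labelling would rescale the acceptor axis equally for both COMP forms on a given receptor construct, and so cancel in their ratio. To create this result, the labelled, binding-competent fraction would have to differ about threefold according to which COMP was present, at all three positions. That is unlikely with identical labelling and matched surface expression.

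Another concern is that COMP is secreted, so equal luminescence need not mean equal donor at the cell surface. Donor that cannot reach the receptor mainly dilutes the signal and lowers BRETmax. It would move the midpoint substantially only if the accessible amounts differed severalfold and were high enough to deplete free receptor, and nothing given suggests that. Meanwhile, the low, linear AT2 response is what bystander transfer should look like, supporting specific association with AT1.

The appropriate report is that both forms associate saturably with AT1, and that full-length COMP has roughly threefold higher apparent affinity than the truncation, with BRET50 values of about 1 versus 3 at all three tag positions. The deleted region thus strengthens association without being essential. This is a relative measure in cells that includes any contribution from COMP oligomerisation, so it should not be presented as a dissociation constant.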